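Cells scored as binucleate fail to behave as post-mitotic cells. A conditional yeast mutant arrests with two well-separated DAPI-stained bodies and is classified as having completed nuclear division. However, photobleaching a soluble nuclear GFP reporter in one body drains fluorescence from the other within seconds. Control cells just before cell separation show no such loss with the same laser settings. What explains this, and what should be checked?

The two bodies almost certainly still share a nucleoplasm. Yeast mitosis is closed, so chromosomes can separate while a thin nuclear bridge, invisible with DAPI, lets GFP pass. The likeliest explanation is a late anaphase or mitotic exit arrest, followed by failed nuclear envelope fission after exit.

Take z-stacks with tagged tubulin and a nuclear membrane marker. A bridge containing a long spindle suggests anaphase arrest, whereas one persisting after spindle disassembly and mitotic cyclin loss suggests failed fission. A histone marker can reveal trailing chromatin holding it open.

Your controls argue against stray bleaching, but bleach cytoplasm equally far away in the mutant to confirm, and look for recovery in the bleached body as its partner dims. Meanwhile, score these cells as having separated DNA masses with incomplete nuclear division.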